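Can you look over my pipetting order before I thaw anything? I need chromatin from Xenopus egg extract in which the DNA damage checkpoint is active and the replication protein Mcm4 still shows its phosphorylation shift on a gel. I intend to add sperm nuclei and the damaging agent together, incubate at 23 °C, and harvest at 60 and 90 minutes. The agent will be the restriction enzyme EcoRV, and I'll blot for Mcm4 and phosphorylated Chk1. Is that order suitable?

Adding the damaging agent with the sperm is standard, and its weakness appears when that agent is 300 µM etoposide, which traps topoisomerase II on DNA. In Xenopus extract, that combination produces small nuclei, a weaker Mcm4 shift and less of the kinase Cdc7 on chromatin. Shutting off the checkpoint restores the shift but leaves Cdc7 low. Because experience varies between laboratories, etoposide users should compare dosing at 0 and 30 minutes, with and without the checkpoint inhibitor caffeine.

Your tubes will contain EcoRV, which cuts DNA itself and is not a topoisomerase poison. In egg extract it activates the checkpoint without visibly reducing the Mcm4 shift, so no delay is needed to preserve the feature you want.

Divide the extract between two tubes. Give one sperm plus EcoRV, and the other sperm plus an equal volume of enzyme storage buffer. Harvest both at your chosen times, and run the treated and control samples side by side on your planned blots. Go ahead with the enzyme present from the start.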